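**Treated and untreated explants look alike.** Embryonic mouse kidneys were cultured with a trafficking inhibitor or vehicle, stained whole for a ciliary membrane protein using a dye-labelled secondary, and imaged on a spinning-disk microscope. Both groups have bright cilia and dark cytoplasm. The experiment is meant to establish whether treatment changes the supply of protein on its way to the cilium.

**Likely cause:** The travelling pool is below detection even with vehicle, so this stain cannot show its depletion. Cilia can stay bright despite reduced delivery.

**Remedy:** Amplify the signal in fresh samples.

1. After the primary, wash, postfix for 20 minutes in 4% paraformaldehyde, rinse and reblock.
2. Add biotinylated secondary (1:250) overnight at 4°C, then wash.
3. Premix avidin and biotinylated peroxidase (each 1:100, azide-free block) for 20 minutes. Apply for 25 minutes and wash.
4. Add fluorescent tyramide (1:50, prewarmed amplification buffer) for 20 minutes. Stop and wash with cold Tris-saline-Tween.

Tune dilution and timing until vehicle-treated cytoplasm stands clear of background without plateauing, then develop both groups identically. Assess cilia separately with the original stain.

**Checks:** Kidney contains endogenous biotin, so run a no-primary control and block biotin and peroxidase as needed. Confirm that signal falls in target-deficient tissue. The reaction is nonlinear and supports only relative comparisons. Evidence for this remedy is limited, so compare both stains for your protein.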